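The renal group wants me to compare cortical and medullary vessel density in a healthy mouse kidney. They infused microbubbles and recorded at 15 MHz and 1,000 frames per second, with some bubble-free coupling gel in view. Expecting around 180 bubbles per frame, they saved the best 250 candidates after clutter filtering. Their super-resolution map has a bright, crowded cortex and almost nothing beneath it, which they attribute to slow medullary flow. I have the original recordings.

Slow flow is plausible, but I need to test that 250 limit first. Candidates include clutter and noise, so even a generous allowance can exclude a whole dim bed. The crowding explanation is inferred, and the evidence from the eye is thin, so I will check directly by removing only the limit. Connected medullary vessels standing above the gel background would show that processing hid them.

I cannot measure that map, because uncapping admits false positions too. For measurement I will register by phase correlation and apply singular value decomposition over about 800 frames, cutting at the curve's first inflection. Provided the gel represents the noise at depth, I will subtract its intensity standard deviation everywhere. Then I will split flow directions by temporal frequency sign, localize with a Gaussian without a binding cap, link by optimal assignment and keep tracks of at least 10 consecutive frames.

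Any extra high-pass filter needs care, since 50 Hz here suppresses axial speeds below about 2.5 mm/s. If the medulla stays blank, I will call it not reconstructed while checking filtering, plane, sensitivity and perfusion.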